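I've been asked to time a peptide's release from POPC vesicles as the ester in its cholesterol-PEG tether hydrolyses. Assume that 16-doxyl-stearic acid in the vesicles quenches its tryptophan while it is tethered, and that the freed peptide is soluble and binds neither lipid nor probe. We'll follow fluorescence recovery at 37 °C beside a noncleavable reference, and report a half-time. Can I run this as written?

Slow drift is the first thing anyone would query, and the reference lets me correct for it.

I do notice that the signal comes from a supposedly deep label on a mobile chain. Such labels can make contacts well away from their nominal level. This one can quench a surface tryptophan, probably by reaching up to the interface, and it may well do so here.

For that to mislead me, though, I'd have to turn the quenching into a position, and all I'm reporting is a time. Tethered peptide is dimmed wherever the contact happens, and released peptide leaves the quencher behind. The meeting place could affect the size of the recovery, but that cancels when I normalise.

I'll go ahead as planned, scaling the corrected trace between its starting value and final plateau and reading off the half-time.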